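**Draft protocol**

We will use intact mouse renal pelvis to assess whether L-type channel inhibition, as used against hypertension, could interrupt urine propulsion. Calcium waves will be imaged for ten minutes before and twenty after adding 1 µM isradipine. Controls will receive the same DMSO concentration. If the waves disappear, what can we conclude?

**Comments**

Solvent toxicity is the obvious concern, but your matched controls cover it.

What remains is that one compound represents a whole mechanism. Any additional effect on a connected process will be blamed on the named target. In Arabidopsis petals, repeated iodide treatment to remove peroxide also raises the superoxide signal, by an unknown route, leaving either oxidant a possible cause of altered cell shape.

Isradipine also inhibits T-type channels, so you could attribute to L-type inhibition a hazard that partly arises elsewhere. You could conclude only that the waves are isradipine-sensitive. At 1 µM it abolishes detectable waves, whereas nicardipine spares their frequency and propagation. Abolition may involve T-type block, and resistance may reflect less sensitive Cav1.3 channels.

1. Assign separate preparations to nicardipine, isradipine, the selective T-type blocker TTA-A2 and vehicle.
2. Apply tenfold steps from 1 nM to 10 µM, waiting ten minutes at each.
3. Track wall movement, since contractions can outlast visible waves.
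4. Look for submicromolar suppression by both dihydropyridines before attributing the effect to L-type channels.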